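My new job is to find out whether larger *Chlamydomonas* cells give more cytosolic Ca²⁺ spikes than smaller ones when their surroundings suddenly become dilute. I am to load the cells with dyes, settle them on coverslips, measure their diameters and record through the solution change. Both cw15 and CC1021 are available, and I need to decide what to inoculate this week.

I should inoculate walled CC1021. My instinct says that an unprotected cell would react more, but cw15 yields no detectable hypo-osmotic spikes, however readily it answers salt. With CC1021 I can expect responses from something like half the cells or more, so I will load twice as many as I need responders.

The stimulus must be strong, which means deionized water with 50 µM CaCl₂. I will require signal-to-noise of at least 10, smooth and baseline-correct my Oregon Green/Texas Red traces, and tally every rise staying above 3% for consecutive frames.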